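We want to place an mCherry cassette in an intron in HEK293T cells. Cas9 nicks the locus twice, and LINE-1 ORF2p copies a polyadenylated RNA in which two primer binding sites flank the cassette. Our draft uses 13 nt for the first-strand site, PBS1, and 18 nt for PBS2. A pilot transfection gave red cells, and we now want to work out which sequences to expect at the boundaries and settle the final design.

First-strand copying runs toward the RNA's 5′ end. Starting at PBS1 therefore gives a clean join, whereas starting on the tail adds the intervening sequence. Both products express mCherry, so color cannot distinguish them.

ORF2p binds poly(A) preferentially and extends mismatched primers, so the two starts apparently compete, leaving only about half the joins clean at 13 nt.

It follows that stronger pairing should help. Make both sites about 30 nt, expecting roughly four-fifths clean, since 50 nt sacrifices efficiency. This optimum is only lightly tested, so calculate indel-free reads over all quality-passing reads for each junction separately.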